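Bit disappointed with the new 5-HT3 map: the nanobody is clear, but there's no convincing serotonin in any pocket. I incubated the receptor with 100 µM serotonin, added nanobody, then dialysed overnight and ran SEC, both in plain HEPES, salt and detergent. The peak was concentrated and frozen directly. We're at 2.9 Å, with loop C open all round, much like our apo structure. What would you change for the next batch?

Keep serotonin in the sample right up to freezing. It almost certainly washed out during the overnight dialysis and SEC, because binding is reversible and neither buffer contained any. An open loop C in every subunit at 2.9 Å fits an empty receptor, so more processing is unlikely to recover the ligand.

For the next batch, form the nanobody complex, run SEC and concentrate as before, then add serotonin to 100 µM or more above the concentration of binding sites. I'd use 500 µM final for about 30 minutes on ice. The margin helps because 3 mg/mL receptor contains roughly 50 µM sites. Add it from a 10 to 25 mM stock in SEC buffer to keep dilution small, and make that stock fresh and protect it from light, since serotonin oxidizes. Drop the dialysis unless it serves another purpose. If you have any good concentrated sample left, you can try this without a new prep.

Including 100 µM serotonin in the SEC buffer and topping up before freezing also works, and is worth trying if adding it to concentrated receptor causes aggregation. It absorbs at 280 nm, though, so blank carefully. With either approach, prolonged exposure may favour a desensitized or other nonconducting state, so don't count on an open pore.

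The less likely explanation is that the nanobody blocks the pocket or stabilizes the resting state. Before booking the microscope, overlay your model on a serotonin-bound structure and see whether the nanobody would obstruct loop C closure. If its functional effect is unknown, compare serotonin responses, or displacement of a labelled antagonist, with and without it. If it inhibits, leave it out, as the receptor is large enough to align alone.

In the new map, look for loop C closing over density in the aromatic cage, and check without symmetry too. Keep the present dataset, which gives you a useful ligand-free comparison with the same nanobody.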